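A living thing does not start afresh when your experiment starts. Take yeast treated with azide, which slows particles moving within it. Rinse the cells in sugar-free medium first, and the same dose does much less. They probably acidify less, though we don't know why rinsing protects them. Equal treatment need not mean equal response when the preceding steps differ.

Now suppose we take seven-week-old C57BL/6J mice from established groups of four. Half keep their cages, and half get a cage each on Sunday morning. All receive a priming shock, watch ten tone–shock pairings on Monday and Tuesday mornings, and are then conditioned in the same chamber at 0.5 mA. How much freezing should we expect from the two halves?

Notice that their paths diverge before the shared procedure. States acquired on the way tend to persist, so we shouldn't assume a tie. Sunday's move is our rinse, and the training is our fixed dose.

You might bet on the solitary mice, imagining them hungry for company and more attentive. Yeast can't settle that bet. It happens that C57BL/6J observers isolated from 24 hours beforehand freeze less, chiefly during their own conditioning, and we don't know the mechanism. So when you want watching to strengthen learning, leave observers with familiar cagemates before and between sessions. Separate them just for procedures, including about 15 minutes before conditioning.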